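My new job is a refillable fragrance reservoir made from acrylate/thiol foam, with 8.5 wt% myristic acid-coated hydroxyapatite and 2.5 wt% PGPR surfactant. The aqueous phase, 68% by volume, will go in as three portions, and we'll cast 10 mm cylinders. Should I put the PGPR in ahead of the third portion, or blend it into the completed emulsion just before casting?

These routes differ in whether any interface remains to be made when the second stabilizer arrives. New surface is open to either competitor, whereas old surface may already be blocked.

In my completed emulsion, hydroxyapatite shells would probably keep out much of this small dose. It could look perfect and still cure closed, giving a reservoir I couldn't fill.

I'll take the first route: two water portions, then PGPR diluted 1:1 by mass with thiol from the recipe, then the last water. I won't go earlier still, because premixing with the particles can prevent a stable emulsion. Each portion gets 25-second bursts of shaking, since the centrifugal mixer may not emulsify it. Labs disagree about the timing effect, so I'll also cast one cylinder by the second route and compare their pore windows under the electron microscope.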